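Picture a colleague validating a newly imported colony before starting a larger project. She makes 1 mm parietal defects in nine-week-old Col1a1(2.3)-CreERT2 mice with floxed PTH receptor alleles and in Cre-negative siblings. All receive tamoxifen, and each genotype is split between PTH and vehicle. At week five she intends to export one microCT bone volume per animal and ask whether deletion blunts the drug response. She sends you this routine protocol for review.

The standard approach reduces each healing defect to one volume, and its weakness is that it can miss a knockout effect when the driver leaves out a major bone-forming site. In these small defects, the dural surface accounts for some 60% of new bone. A line that barely labels that surface calls for separate histological tracing before a negative result is accepted.

Her line, however, is Col1a1(2.3)-CreERT2. It recombines at the outer surface, the leading edge and the dural surface. Deleting the PTH receptor with it decreases new bone in each place during PTH treatment, and that decrease is detectable by pooled microCT. Her readout suits her experiment, and she can carry it out in the ordinary way.

1. Assign mice of each genotype randomly to PTH or vehicle, keeping sex and litter as balanced as possible.
2. Dose all four groups with tamoxifen alike. A suitable schedule is 1 mg per mouse intraperitoneally on days −2, 2, 4, 6 and 14, counting surgery as day zero.
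3. Collect the skulls at five weeks, taking care not to damage either bone surface.
4. Scan and reconstruct every specimen with identical settings.
5. With group identities concealed, place a consistent region around each defect that takes in the adjacent surface bone. Apply a common mineral threshold and export the bone volume.
6. Fit a model containing genotype, treatment and their interaction, with one value per mouse. The interaction answers her question by comparing the PTH-minus-vehicle difference in knockouts with the same difference in controls.
7. Plot the individual animals and report both drug responses, along with the interaction estimate and its confidence interval.

A reliably smaller PTH response in the knockouts would mean that deletion blunts the drug's effect on repair. Approve the protocol with total microCT bone volume as its primary outcome.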